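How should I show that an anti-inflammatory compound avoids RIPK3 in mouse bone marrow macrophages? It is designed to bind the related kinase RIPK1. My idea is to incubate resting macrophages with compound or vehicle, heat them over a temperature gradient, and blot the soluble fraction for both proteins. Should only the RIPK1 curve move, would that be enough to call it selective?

Find out whether a known RIPK3 inhibitor moves the RIPK3 curve in your macrophages before you interpret your own compound. In unstimulated mouse dermal fibroblasts and human U937 cells, 20 µM GSK′872 gives no detectable RIPK3 shift in this blot-based cellular thermal shift assay, yet it binds the purified kinase domain. Whether macrophages behave likewise has not been established. If they do, a compound that hits both kinases could look selective.

1. Treat macrophages in triplicate for one hour with vehicle, 20 µM Nec-1s as the RIPK1 reference, or 20 µM GSK′872.

2. Heat aliquots for three minutes. Begin with 44–52 °C for RIPK1 and 49–57 °C for RIPK3, and widen the ranges until you capture both complete melting curves.

3. Quantify the soluble bands of both proteins against vehicle.

If neither protein shifts, repair the assay before going further. If RIPK3 shifts reproducibly, use the cell assay with GSK′872 in every run, and confirm negatives on purified protein. If RIPK1 alone shifts, disregard cellular RIPK3 negatives and let purified protein decide.

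For that test, put 10 µg mouse RIPK3 kinase domain and SYPRO Orange dye in 25 µl. Titrate your compound downward from 30 µM in threefold steps, alongside vehicle and 30 µM GSK′872. Warm from 25 to 80 °C at 1 °C per minute and compare melting temperatures. Follow with an ADP-Glo kinase assay containing 10 nM enzyme and 10 µM ATP for four hours, taking 1 µM GSK′872 as total inhibition. These assays address binding and inhibition outside cells.

A blot for phosphorylated RIPK3 cannot substitute, because blocking RIPK1 upstream can erase that signal too. Describe your compound as probably sparing the RIPK3 kinase domain only when it is inactive in both purified assays and GSK′872 is active in both.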